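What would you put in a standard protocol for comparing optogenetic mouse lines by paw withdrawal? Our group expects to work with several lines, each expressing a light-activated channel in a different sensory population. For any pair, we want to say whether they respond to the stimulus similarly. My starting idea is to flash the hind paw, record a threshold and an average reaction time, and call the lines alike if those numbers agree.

Include slow ramps as well as flashes, and measure how much each animal varies. Mice with ChR2 in nociceptors and mice with it in all somatosensory afferents differ only modestly under pulses. Under a slow ramp, the first withdraw early and consistently, while the second withdraw much later on some trials. That spread lies mostly within animals, so your threshold and average would miss it. The contrast is established for NaV1.8-ChR2 versus Advillin-ChR2 mice with 15 s ramps through plexiglass. For other pairs, treat the ramp response as unknown until you measure it.

1. Mount a programmable light source, blue for ChR2. It is far steadier than a handheld fiber. Arrange automatic timing of withdrawal.
2. Run a short pilot to choose peak intensity and trial spacing. The trial counts below are workable starting values.
3. Acclimate each mouse, and stimulate only when its paw is stationary.
4. Deliver five 100 ms pulses at each of five intensities to find the 50% withdrawal threshold. Follow with three pulses at each step above threshold for the intensity-latency relationship.
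5. Deliver seven 15 s ramps to every mouse, ending the light at withdrawal. This tests a different neural input, because gradual stimuli synchronize spikes less than abrupt ones and ChR2 desensitizes in sustained light.
6. Plot the cumulative latency distribution for each waveform. Occasional late withdrawals will appear as a long tail.
7. Calculate each mouse's median latency and coefficient of variation (standard deviation divided by mean), separately for ramps and for each pulse intensity. This distinguishes an erratic animal from a consistently slow one.
8. Compare lines with the mouse as the unit, because repeated trials are not independent replicates.

Write the protocol so that two lines are described as similar only when typical latency and within-animal variability agree under both waveforms.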